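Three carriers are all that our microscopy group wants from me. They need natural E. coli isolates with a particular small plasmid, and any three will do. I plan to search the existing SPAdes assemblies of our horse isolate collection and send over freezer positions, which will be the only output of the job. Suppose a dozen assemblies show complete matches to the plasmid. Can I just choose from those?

I should pick three of the complete matches and send them. SPAdes can drop a whole E. coli plasmid from its contigs and graph even with sufficient reads, which matters whenever an empty search is reported as absence. My job uses only positive calls, and that loss does not weaken them. An overlooked carrier costs nothing when I have twelve candidates for three places and am making no claim about the rest. I'll sort the complete matches by identity, take the top three and email their freezer positions.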